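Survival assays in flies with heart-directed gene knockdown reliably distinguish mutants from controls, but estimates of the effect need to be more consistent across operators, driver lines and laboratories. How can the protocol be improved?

Start by standardizing the drivers and controls, since drivers that hit different tissues won't give the same effect.

1. Map each driver with a GFP reporter. Hand-GAL4 includes pericardial nephrocytes and wing hearts, so confirm with tinC-GAL4 and report each separately. Blistered or torn wings may trap flies and inflate the effect, so if you see them, clip both wings from all flies, including controls, on eclosion day.
2. Share stocks backcrossed for at least six generations, and include a matched control hairpin and a reference knockdown in every run.
3. Fix the food recipe, larval density and mating status. Keep 20 flies of one sex per vial at a logged 25°C, flipping every two days.
4. Randomize and blind vials, give every operator all genotypes, and agree on censoring rules, including for stuck flies.
5. Run three independent cohorts of about 100 per genotype, and estimate effects against concurrent controls, modeling vial, cohort and laboratory.

If laboratories still disagree, swap food first.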